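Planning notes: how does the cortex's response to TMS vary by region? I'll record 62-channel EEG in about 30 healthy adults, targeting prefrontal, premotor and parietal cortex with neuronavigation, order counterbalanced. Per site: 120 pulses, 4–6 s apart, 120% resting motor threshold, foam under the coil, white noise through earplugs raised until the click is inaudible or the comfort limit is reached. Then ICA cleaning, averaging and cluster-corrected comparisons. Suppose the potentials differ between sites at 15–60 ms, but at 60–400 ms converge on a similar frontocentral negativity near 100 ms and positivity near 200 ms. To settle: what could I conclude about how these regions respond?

Let's follow what each pulse does besides stimulating cortex. The coil clicks, and our earplugs and noise mainly deal with airborne sound. Foam reduces vibration, but some still reaches the cochlea through the skull, and anyone who hits the comfort limit still hears the click. The foam also adds distance, raising the output we need, while doing nothing to stop the field exciting scalp nerves and muscles.

Is that enough to matter? At 120% of threshold, with 4–6 seconds between pulses allowing sensory responses to recover, we expect several microvolts, comparable to the whole late signal. Sounds and taps produce precisely a frontocentral negativity near 100 ms and positivity near 200 ms, wherever we put the coil. Averaging preserves them, and ICA cannot reliably separate them from other time-locked brain activity.

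Then we have the electrodes and gel, which polarise and produce decay artefacts, alongside muscle twitches that vary by site. These are strongest in the first tens of milliseconds, so residue could mimic early differences. That is less likely if the differences persist beyond roughly 30 ms, localise near each target and do not track twitch size.

We can therefore read the early differences as probably reflecting site-specific cortical responses, subject to those checks. We cannot conclude that the regions converge on a common late response to direct stimulation, because that convergence is most likely largely auditory and somatosensory. To find any direct late component, we need a sham combining the click with matched electrical scalp stimulation at each site, plus loudness and sensation ratings.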